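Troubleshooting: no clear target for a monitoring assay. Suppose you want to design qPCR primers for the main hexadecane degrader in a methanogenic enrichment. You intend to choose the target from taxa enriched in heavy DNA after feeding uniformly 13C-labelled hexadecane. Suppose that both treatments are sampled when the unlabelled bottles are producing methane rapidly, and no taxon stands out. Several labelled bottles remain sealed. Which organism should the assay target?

Gradients like these can arise when labelled bottles are sampled before they become active. Methanogenic cultures can start on 13C-hexadecane many weeks later than on unlabelled hexadecane, for unknown reasons, so this result cannot yet select or exclude a target.

Check whether that applies here by measuring methane in the remaining bottles every one to two weeks, subtracting substrate-free controls. Allow extra months, because late starters can still provide usable labelled DNA. Harvest active bottles during their own exponential rise, and compare them with unlabelled DNA from that same phase. Hold the primer order until you have that comparison.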